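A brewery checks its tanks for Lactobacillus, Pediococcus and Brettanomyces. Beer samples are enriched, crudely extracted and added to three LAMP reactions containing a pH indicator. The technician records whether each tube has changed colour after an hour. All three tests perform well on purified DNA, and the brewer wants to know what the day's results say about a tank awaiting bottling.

Amplification releases acid, so the pH drop is approximately acid released divided by buffering capacity. Colour changes only beyond a threshold drop. Therefore, some product can form invisibly.

Yield depends on primers and extract together, so neither purified DNA nor a neighbouring assay establishes that this threshold will be reached.

It follows that each organism needs replicate tenfold spikes into clean beer, processed normally and read by colour, gel and qPCR. A ladder without a colour change reveals hidden amplification. Wherever colour trails qPCR, or remains untested, confirm negatives by qPCR.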